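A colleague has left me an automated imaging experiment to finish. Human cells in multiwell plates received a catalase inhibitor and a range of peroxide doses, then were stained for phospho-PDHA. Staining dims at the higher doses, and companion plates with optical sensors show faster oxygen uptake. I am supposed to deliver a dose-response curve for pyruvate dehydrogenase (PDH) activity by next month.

I must assay the enzyme itself at each dose. That means growing larger dishes, isolating mitochondria with phosphatase inhibitors, and plotting PDH rate per unit protein. I expect the curve to slope downward. Oxidants reversibly modify Cys488, Cys586 and Cys618 of the E2 subunit, DLAT, which can inhibit the complex even while its inhibitory phosphate disappears. The antibody cannot see that. I will read every buffer recipe, because a reductant could restore activity before I measure it. Cells also consume peroxide, so density and exposure time must match throughout.

Next I want to see the oxidation. I will cap free thiols with N-ethylmaleimide during lysis, reopen oxidized ones with DTT, and attach PEG-maleimide, with a cleanup between reagents. On a DLAT blot, I am looking for as many as three slower bands that are missing when DTT is omitted. My readout is their intensity over that of the same lane's unshifted band. A nonreducing gel showing DLAT at roughly 210 kDa would point to disulfides between molecules.

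Then comes causation. If dichloroacetate leaves the deficit in place, phosphorylation is an unlikely explanation. Recovery with Trolox would favor oxidation, though it can reduce phosphorylation too. Best of all would be swapping in DLAT with all three cysteines changed to serine, as single changes give incomplete protection. That mutant runs faster at baseline, so I will compare each line against itself untreated.

The oxygen plates may be reporting glutamine use. I will rerun them with and without glutaminase inhibition, and check glucose entry using a five-to-ten-minute carbon-13 glucose pulse, taking the ratio of labeled citrate to labeled pyruvate.

Other groups have had mixed results, and the mutant evidence comes from HEK293T cells, so I need to verify the direction at our doses. Until then, the imaging curve gets labeled as phosphorylation, with a note that activity is unmeasured and may have dropped.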